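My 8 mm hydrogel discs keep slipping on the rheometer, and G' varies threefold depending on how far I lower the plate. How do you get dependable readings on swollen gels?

Both problems probably come from poor contact. A wet disc slides on a film of water, and an uneven one touches more of the plate as you lower it, raising the apparent G'. Further squeezing expels water and can stiffen the gel.

Stick waterproof sandpaper, around 600 grit, to both plates and zero the gap again, or use crosshatched plates. Cast a sheet about 1 mm thick between glass, swell it to equilibrium, and only then punch discs to match an 8 mm plate. Diameter matters because torque scales with its fourth power.

Blot the faces lightly and load to a fixed normal force, starting around 0.02 to 0.05 N for soft gels or 0.1 N for stiff ones. If that is below your instrument's resolution, use 5 to 10% compression from first contact. Allow five minutes for relaxation, with a solvent trap and constant temperature.

Run an amplitude sweep at 1 Hz on a spare disc, then measure at least three discs within the linear region, usually 0.1 to 1% strain.

To validate the loading, lower the plate in 25 µm steps and choose a force where G' changes least. Then compare two thicknesses, since a lower G' in the thinner disc suggests remaining slip. If it persists, glue the disc with a very thin film of cyanoacrylate, or switch to unconfined compression.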